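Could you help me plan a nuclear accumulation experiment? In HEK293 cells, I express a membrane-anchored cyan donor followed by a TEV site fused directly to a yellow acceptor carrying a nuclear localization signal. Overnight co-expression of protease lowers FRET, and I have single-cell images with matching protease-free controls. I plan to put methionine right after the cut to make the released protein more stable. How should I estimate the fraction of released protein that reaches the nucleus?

Dividing nuclear yellow signal by total yellow signal would count uncut, anchored protein as failed import. A site against a folded acceptor can stay mostly uncut overnight, and your methionine, though acceptable in vitro, could almost stop release.

Establish cleavage first. Correct each cell's FRET efficiency for bleed-through and direct excitation, then divide by the protease-free value to obtain R. Roughly 1 − R has been cut, although membrane crowding can add some FRET. Titrate the protease. Scattered values that keep declining mean release is unfinished.

Most importantly, leave glycine after the cut and add about ten residues of charged spacer before the acceptor. This can make release nearly complete and also preserve the product. Its benefit at a membrane needs checking, so compare both constructs at an equal, subsaturating dose.

Look for uniformly near-zero R at modest protease levels and a calibrated whole-cell donor-to-acceptor ratio near one, since product loss would also distort your answer. Then use nuclear over total yellow signal as your estimate.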